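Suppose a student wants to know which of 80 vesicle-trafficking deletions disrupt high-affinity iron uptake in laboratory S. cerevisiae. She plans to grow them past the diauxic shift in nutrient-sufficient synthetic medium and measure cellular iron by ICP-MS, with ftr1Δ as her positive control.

1. Will her control stand out?

She cannot count on it. Grown this way, ftr1Δ gains molybdenum without a significant loss of iron.

2. How should she choose candidates?

She should take strains with high molybdenum, low iron or low copper, a rule still awaiting comparison with other screening strategies.

3. What should she do if only molybdenum changes?

Because some mitochondrial mutants also accumulate it, she should check respiration alongside chelator sensitivity, iron-regulon induction and rescue with iron or copper. She should keep the strain and decide from those tests together.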